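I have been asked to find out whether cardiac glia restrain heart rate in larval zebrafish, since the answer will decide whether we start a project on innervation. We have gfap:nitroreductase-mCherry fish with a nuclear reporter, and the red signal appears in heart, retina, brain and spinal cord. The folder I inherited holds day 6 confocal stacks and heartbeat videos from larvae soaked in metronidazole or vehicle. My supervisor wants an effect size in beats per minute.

Before counting beats, I need to know which cells died. Soaking exposes central glia too, so any rate change could originate in the brain. These videos cannot settle the question.

I can keep the line and inject metronidazole into the caudal vein. My first worry is dilution, but dividing dose by body volume ignores that the heart meets the bolus before it disperses. My second is that the drug enters nervous tissue, yet what arrives may be too little to kill. That explanation is unmeasured and the evidence for sparing is thin, so I will check.

I will pilot doses and single versus daily injections over days 3 to 5, with matched vehicle, keeping the lowest exposure that depletes the heart. On day 6, I will subtract background and calculate mCherry loss as 1 − treated mean / vehicle mean for heart and retina. The retinal confidence interval must exclude unacceptable loss, and I must inspect the brain directly.

Only then will I compare rates. If laser ablation of cardiac glia, against its own control, gives a similar shift, I can report the effect.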